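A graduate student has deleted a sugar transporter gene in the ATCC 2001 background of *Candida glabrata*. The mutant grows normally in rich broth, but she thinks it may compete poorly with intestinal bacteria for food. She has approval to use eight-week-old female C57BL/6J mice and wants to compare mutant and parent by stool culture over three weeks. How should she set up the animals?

With gut bacteria intact, successful carriage is sparse. One gavage of 10⁸ cells can leave about 10³ CFU/g in the cecum three weeks later. That expectation rests on one facility, however. Elsewhere, similar doses can disappear within 2–6 days, and a twentyfold smaller dose can be mostly gone by day 14. Nobody knows why.

The student should therefore pilot the parent across several cages, on standard chow and plain water. Antibiotics would raise counts but disturb the competitors her hypothesis concerns.

She should gavage 10⁸ cells once, house saline controls separately, collect stool on days 1, 3, 7, 10, 14, 17 and 21, and finish with the cecum. Weighed samples go onto chromogenic Candida agar, including undiluted homogenate. Plating 0.1 mL from 50 mg in 1 mL gives only five colonies at 10³ CFU/g, so extra plates help.

If most mice plateau and remain positive on day 21, with negative controls, she can compare strains by fraction positive and log CFU/g. Otherwise, she should check viability and sensitivity, accepting that clearance may be real.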